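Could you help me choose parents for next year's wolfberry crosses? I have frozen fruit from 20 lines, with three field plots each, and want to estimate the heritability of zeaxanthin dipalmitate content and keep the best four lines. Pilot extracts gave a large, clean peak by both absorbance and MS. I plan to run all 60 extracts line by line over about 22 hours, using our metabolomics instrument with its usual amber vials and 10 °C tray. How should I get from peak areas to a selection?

First change the tray to 20 °C. At 10 °C, this very apolar ester can lose around a tenth of its signal per hour, probably by crystallizing. A vial that waits six hours could read half its true value or less. With samples grouped by line, that loss would look genetic, inflating heritability and favoring whichever lines ran first. Amber glass cannot prevent it.

1. Extract about 80 mg of fruit per mL of 2:1 ethanol:hexane, with 0.1–0.2% butylated hydroxytoluene to handle oxidation. Partition with water and hexane, re-extract with hexane, dry under nitrogen, and store dry at −20 °C.
2. Just before analysis, dissolve the residue from each 50 mg of fruit in 0.3 mL of methyl tert-butyl ether (MTBE), add 0.6 mL of ethanol, and filter. This solvent still needs the warmer tray. Also inject a tenfold dilution if the ester dominates, to avoid detector saturation.
3. Inject your richest extract hourly for 22 hours, starting when it enters the tray. Regress each compound's area on time. Drift in percent per hour is 100 × slope / intercept. The rate will probably depend on your matrix, and stability much beyond a day is untested.
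4. If the diester falls in both MS and 450 nm absorbance while free xanthophylls hold steady, bring the vial to room temperature, mix, and reinject. Recovery points to precipitation, so dilute, warm the tray, or add MTBE as peak shape permits.
5. Once drift is gone, set separate trend and scatter limits from your own repeat injections. MS scatter may be far above 5%.
6. Run the samples in random order with standards and a recurring pooled extract, then convert areas to content per gram.

Finally, fit a mixed model with line as a random effect. Broad-sense heritability of line means is line variance / (line variance + residual variance / 3). Select the four highest predicted line values, remembering that they describe this site and season.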